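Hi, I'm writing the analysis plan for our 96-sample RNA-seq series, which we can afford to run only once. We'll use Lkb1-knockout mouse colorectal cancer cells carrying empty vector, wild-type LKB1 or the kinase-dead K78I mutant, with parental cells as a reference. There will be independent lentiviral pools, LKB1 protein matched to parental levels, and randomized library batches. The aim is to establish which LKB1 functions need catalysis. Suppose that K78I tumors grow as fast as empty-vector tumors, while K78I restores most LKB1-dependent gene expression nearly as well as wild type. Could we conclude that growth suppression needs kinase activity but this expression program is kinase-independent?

The proposed conclusion treats K78I as having no catalytic activity in either assay. Several other sources of error can be set aside first. Independent pools make integration effects unlikely, randomized libraries protect against batch confounding, and matching protein to parental levels removes gross overexpression as an explanation for rescue.

The remaining question is whether a mutant called kinase-dead could still produce this pattern through catalysis. Replacing the lysine that positions ATP usually reduces activity severely, but does not guarantee zero, particularly in cells where STRAD and MO25 stabilize active LKB1. LKB1 also acts through downstream kinases, including AMPK and the SIKs, which amplify its signal. A small residual activity could therefore maintain enough SIK signaling to restore much of the transcriptional program while falling short of the level needed to restrain a tumor. Both outputs would then need catalysis, with different thresholds.

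Whether K78I retains that much activity in these cells is unknown from the stated facts. However, much of LKB1's known influence on transcription runs through phosphorylation, so near-complete rescue would itself make residual activity a serious explanation. Failure to suppress tumors cannot show that the mutant is inactive, and more sequencing replicates cannot distinguish the two readings. A blank phospho-AMPK blot would also be insufficient, because other substrates may respond at lower activity.

The result would thus support a need for normal kinase activity in growth suppression, but calling the expression program kinase-independent would carry a substantial risk of being wrong. Because the series can be run only once, its design should change beforehand. Some of the 96 samples should go to a second, expression-matched mutant that disables catalysis differently, such as D194A. Before libraries are made, both mutants should be compared with empty vector and wild type for phosphorylation along the AMPK and SIK pathways. Kinase independence becomes defensible only if the program is restored by a mutant whose signaling stays at the empty-vector level.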